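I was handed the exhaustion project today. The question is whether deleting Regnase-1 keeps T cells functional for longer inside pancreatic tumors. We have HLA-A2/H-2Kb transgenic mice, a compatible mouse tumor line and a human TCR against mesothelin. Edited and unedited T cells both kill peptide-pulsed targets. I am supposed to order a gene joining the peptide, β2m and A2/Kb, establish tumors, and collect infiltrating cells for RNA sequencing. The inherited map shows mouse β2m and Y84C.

Before anything else, I will redraw that map with human β2m, tyrosine restored at 84 and leucine replacing histidine 74, counting from the mature heavy chain. The inherited version looks like a disulfide trap. On this chimera with mouse β2m, it can leave good T cells wholly unstimulated, and switching to Y84A can fail just as badly. I could end up sequencing cells that never saw antigen and mistaking that for resistance to exhaustion.

My order will read: human β2m leader, mesothelin epitope immediately after it, a glycine-serine linker of 15 residues, mature human β2m, another glycine-serine linker of 20, and the revised heavy chain with its anchor. I must remember to remove the trap's cysteine from the first linker. I also need a twin with an unrelated epitope.

Could I just express whole mesothelin alongside the heavy chain? That is no safe shortcut, since mouse cells may process or load the epitope poorly, even with a ubiquitin tag.

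I cannot say which of my three changes is necessary, and the evidence is too slim to assume success with our peptide. So I will recheck the T cells on pulsed cells carrying untethered A2/Kb, using IFN-γ pretreatment if HLA staining is dim. Then I will stain both new lines for human β2m and compare killing and cytokine output, including neat supernatant. If nothing specific appears, I will alter β2m species and groove residues in separate constructs and let the T-cell response decide.

I also want an almost nonbinding TCR, to see whether heavy display lets even poor receptors respond to this line. Finally, I will compare parental and engineered growth in our mice, though human β2m need not cause rejection.

Only then will I book sequencing. My conclusions will concern sustained exposure to tethered antigen, with natural processing left untested.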